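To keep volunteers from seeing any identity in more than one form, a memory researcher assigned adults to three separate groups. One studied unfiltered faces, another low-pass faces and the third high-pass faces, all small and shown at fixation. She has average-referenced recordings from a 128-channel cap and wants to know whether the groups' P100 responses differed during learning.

The usual approach selects occipital electrodes from everyone's combined waveform, but that waveform can be positive while an entire group is negative. With equal groups it equals (U + L + H)/3, so positive unfiltered and low-pass terms can conceal a negative high-pass term.

Such a term probably arises because scalp voltages add, and fine detail contributes an early negativity. With small, central faces it can dominate at O1, O2 and Oz alike. A maximum taken there may be a rebound or an endpoint.

Comparable scores therefore require sites that peak positively in every group. Use PO7 and PO8, after inspecting each group's traces at all five positions and its map near 100 ms. That inspection matters because the reversal is inconsistent across labs.

Comparable scores also require one interval surrounding all three peaks. Try 60 to 140 ms, ending later if needed. There is no agreed ranking of high-pass latency or amplitude, so impose none.

Extract each person's highest local maximum per electrode, confirm that it precedes the N170, and review absent or boundary picks. Model its amplitude and latency with group between participants and hemisphere within them.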